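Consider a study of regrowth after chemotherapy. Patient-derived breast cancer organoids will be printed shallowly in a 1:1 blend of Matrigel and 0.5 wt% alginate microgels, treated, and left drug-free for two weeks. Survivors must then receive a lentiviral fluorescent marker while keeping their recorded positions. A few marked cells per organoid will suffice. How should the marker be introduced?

Interference from residual drug is unlikely after a two-week washout.

More important is that the cargo must cross a material made from two others. Estimates taken from either one in isolation can fail badly, because the combination may present different paths and surfaces.

An investigator who recalls that Matrigel blocks transduction, and that ordinary alginate is finely meshed, would assume that survivors must be extracted. Their positions, and hence their treatment histories, would be lost needlessly.

The marker can be added to the overlying medium. This blend, unlike pure Matrigel, allows nearly 90% of such organoids to be labeled in place, probably through improved access. Drug survivors and older gels may respond differently, so treat spare arrays identically and test dose and exposure on those. Include pure Matrigel, suspension-transduced and vector-free controls. After a few days, score positive organoids and labeled cells within each, then apply the lowest adequate dose to the undisturbed experimental arrays.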